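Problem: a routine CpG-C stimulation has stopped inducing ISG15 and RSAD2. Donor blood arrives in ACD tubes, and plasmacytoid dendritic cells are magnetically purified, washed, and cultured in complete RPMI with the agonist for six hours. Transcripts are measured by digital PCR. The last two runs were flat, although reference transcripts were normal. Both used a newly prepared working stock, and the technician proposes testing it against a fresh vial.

A missing interferon signature can be normal when an oligonucleotide such as CpG-C or ORN-8L is added directly to diluted ACD whole blood for six hours. There, intact reagent may induce mainly IL-1/NF-κB genes, while the small molecules R837 and R848 still induce interferon. Experience with this varies from lab to lab, so verify it against matched isolated cells if you run whole-blood assays.

Here the cells are purified and washed before stimulation, which leaves the blood matrix behind. Plasmacytoid dendritic cells in medium should make abundant interferon in response to CpG-C. Treat the flat runs as a real fault, and test the stock as proposed.

1. Review how the working stock was made. Confirm the product, CpG class, resuspension volume, and dilution arithmetic, including any conversion between mass and molar units.

2. Reconstitute a fresh vial in endotoxin-free water according to the supplier's instructions.

3. Prepare cells from freshly drawn blood, and check their purity and viability. These cells tolerate delays poorly.

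4. Titrate the suspect and fresh stocks side by side around your usual dose. Add an untreated well, an R848 well for interferon production, and a recombinant IFN-α well for responsiveness.

5. After six hours, normalize ISG15 and RSAD2 to the reference transcripts and divide by the untreated value. Count a rise of at least twofold as induction, and compare its size with your earlier good runs.

6. If the fresh stock works and the suspect stock does not, discard the suspect stock. If both fail but the controls work, try another lot and another donor. If only IFN-α works, investigate the isolation and cell health. If everything fails, check the PCR assays with known positive RNA.

Once the response returns, repeat the affected runs with the same interferon readout.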